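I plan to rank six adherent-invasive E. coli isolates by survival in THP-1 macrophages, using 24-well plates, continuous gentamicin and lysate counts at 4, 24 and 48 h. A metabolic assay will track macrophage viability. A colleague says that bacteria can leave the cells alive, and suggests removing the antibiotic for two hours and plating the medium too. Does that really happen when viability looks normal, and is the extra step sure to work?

Yes, it happens. Some of these isolates leave dying THP-1 cells alive while the culture's metabolic signal matches that of uninfected wells. And yes, the extra step detects them. Your current design lets gentamicin kill them uncounted, so their exit would look like clearance.

Set up spare wells, and sample where lysate counts drop most steeply.

1. Wash twice with PBS, and plate the second wash to reveal carryover.
2. Add 1 mL of antibiotic-free RPMI and incubate for 2 h.
3. Collect and centrifuge the supernatant, then plate the recovered bacteria.
4. Inspect the monolayer, lyse that same well with 1% Triton, and plate the lysate.
5. Using whole-well counts, calculate release as supernatant CFU / (supernatant CFU + lysate CFU). After a day or two, a high releaser can give around a tenth, while some other isolates give around a hundredth.
6. Check every isolate for growth. Take supernatant from a spare well 20 min into the window, gently spin out macrophages, and plate it immediately and after 2 h at 37 °C. You can instead watch for divisions by microscopy, but optical density will miss them in so sparse a sample.
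7. Keep the window if there is no growth. Otherwise, try 20 min and confirm that release remains detectable.

You need the growth check because nobody can promise that two hours suits all six. At least one isolate recovered from macrophages can start dividing that soon on rich agarose, although this has not been shown in culture medium.

The result includes detached infected cells and misses earlier exit. It therefore cannot tell you how much of the total decline is due to release, and poorer intracellular survival could still explain most of it.

If release is low and similar across the six and the monolayers are intact, keep your ranking. If a poor survivor releases heavily, report that beside its lysate counts and do not call it cleared.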